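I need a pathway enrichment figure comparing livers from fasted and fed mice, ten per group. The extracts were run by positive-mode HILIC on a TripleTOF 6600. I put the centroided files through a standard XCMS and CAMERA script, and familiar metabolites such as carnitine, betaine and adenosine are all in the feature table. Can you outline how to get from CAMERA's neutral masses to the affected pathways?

First check whether those familiar metabolites received correct neutral masses. CAMERA needs at least two related ions in a group, and centWave's default `prefilter = c(3, 100)` can strip most adducts and fragments from centroided TripleTOF data while leaving [M+H]+ visible. Enrichment would then silently omit compounds that you measured.

Choose known liver metabolites across the gradient and intensity range, and record which companions co-elute with each in the raw files. Repick with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`, using peak widths suited to your column. Compare companion recovery and correct masses against your existing output, since the effect is documented on few instruments and depends on the intensity scale. Raise thresholds only as far as those companions allow.

Next, group by retention time using `groupFWHM`. If adding `groupCorr` pulls known partners apart, reduce its cutoff. Carry leftover features forward as tentative [M+H]+ candidates.

Only then match masses to metabolites, verify the identities driving the fasting response, and test enrichment against the background of metabolites you could identify.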